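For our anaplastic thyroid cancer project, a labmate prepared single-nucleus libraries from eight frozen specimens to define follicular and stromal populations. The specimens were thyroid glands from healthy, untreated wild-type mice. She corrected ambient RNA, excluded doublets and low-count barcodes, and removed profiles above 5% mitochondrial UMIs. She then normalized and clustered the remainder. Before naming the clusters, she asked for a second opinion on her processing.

Cutting at 5% mitochondrial UMIs is standard for nuclei, and its weakness is that it treats every mitochondria-rich profile as a preparation artifact. In a necrotic tumor, such profiles can come from cells that were dying in place, including many malignant ones. That setting calls for a ceiling around 50%, followed by clustering and tissue staining to separate biology from damage.

Her specimens, however, are normal glands from healthy mice. Although they serve a cancer project, they contain no dying tumor for the filter to hide. Since nuclei have no mitochondria, a high fraction here most plausibly means attached cytoplasm or other carryover from isolation. Relaxing the threshold would mainly admit poorer profiles.

I would approve the processing as it is. She should continue to compute 100 × mitochondrial UMIs / total UMIs, exclude values above 5%, and record the number retained per library as she normally would. Neither reprocessing nor staining for cell death is needed. She can go ahead and name the clusters from their marker genes.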